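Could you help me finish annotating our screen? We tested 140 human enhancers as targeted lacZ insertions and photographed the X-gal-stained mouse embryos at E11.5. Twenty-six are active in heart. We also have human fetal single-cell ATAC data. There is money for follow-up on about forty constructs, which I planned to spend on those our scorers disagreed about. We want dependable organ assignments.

Spend that money on sections of likely liver positives, even where your scorers agreed. Liver stain can be missed in an apparently obvious embryo, probably because the liver is blood-coloured and immediately underlies the heart.

1. Select all twenty-six heart enhancers.

2. For the remaining places, take each enhancer's strongest overlapping ATAC peak, normalise for depth, log-transform, and z-score across cell types. Choose those peaking in liver populations, erythroblasts included. Accessibility predicts activity only modestly, so it merely sets priorities.

3. Write "no xylene at any step" on the histology request, because it can dissolve your signal. Specify 20 minutes per bath, moving from 70% ethanol through 80%, 95% and 100% three times, then 50:50, 80:20, 90:10 and 100:0 paraffin:alcohol.

4. Order 5 µm sections spanning heart and liver, some without counterstain and some with H&E. Include a nontransgenic control and confirm that known staining persists.

5. Accept liver activity when two independent embryos each have blue liver cells on at least two sections. Existing heart calls stand.

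6. Publish positive/scorable counts and how each was examined, marking uncut liver negatives "not detected in whole mount".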